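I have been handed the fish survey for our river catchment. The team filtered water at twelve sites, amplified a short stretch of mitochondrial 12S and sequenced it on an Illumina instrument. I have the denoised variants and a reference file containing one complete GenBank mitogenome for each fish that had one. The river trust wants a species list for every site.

Every name I report will rest on one depositor's label. If a mitogenome labelled roach carries rudd sequence across my amplicon, rudd reads will become roach at 100% identity. With rudd absent from the file, no rival hit would warn me, and no cutoff would help.

So I first need a list of plausible fish, including synonyms, marked for missing 12S references. I will gather several independent sequences for each, preferably from vouchers, and sequence identified fin clips to fill gaps. Then I will trim everything, mitogenomes included, to my amplicon and build a bootstrapped maximum-likelihood tree with the variants.

Does each reference sit among independently identified members of its species? Any that does not gets set aside for verification, though it could be a real lineage. Cutoffs will come from the gap between within-species and between-species distances in the verified set.

Water gives me no fish to examine, so surprises need a second marker or a netted specimen. Where relatives share the fragment or lack references, my names stay provisional.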